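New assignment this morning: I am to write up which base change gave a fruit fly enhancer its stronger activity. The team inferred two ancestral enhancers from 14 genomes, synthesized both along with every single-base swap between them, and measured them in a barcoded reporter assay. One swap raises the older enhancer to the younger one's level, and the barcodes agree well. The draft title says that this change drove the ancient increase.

The barcodes establish what this base can do, but its age rests on 14 genomes. Flies that acquired it separately, much later, could make it look ancestral, and the reporter would respond identically. I need many more orthologs within each lineage, above all from early-diverging species, and near outgroups. After re-estimating the tree and ancestors, I'll check support at both nodes, count independent gains and assay the updated swaps in the updated older enhancer. Until position and effect both survive, my title says "is sufficient for," with the timing marked provisional.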